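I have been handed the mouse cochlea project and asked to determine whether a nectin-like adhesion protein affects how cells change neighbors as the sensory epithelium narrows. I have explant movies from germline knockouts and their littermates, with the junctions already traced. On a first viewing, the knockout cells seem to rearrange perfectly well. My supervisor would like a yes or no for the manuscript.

I cannot say no yet. With every cell lacking the protein, competing junctions might stay balanced, whereas a mismatch between neighbors might stall them. That idea comes from fly eyes and needs testing here. I will arrange sparse, marked deletion and sort exchanges by whether mutant cells are losing contact, gaining it, or surrounding the group, keeping single cells and pairs separate so that averaging hides nothing. Then I will compare each class's failure fraction with nearby wild-type groups and the full knockout. These movies show only that uniform loss is tolerated.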